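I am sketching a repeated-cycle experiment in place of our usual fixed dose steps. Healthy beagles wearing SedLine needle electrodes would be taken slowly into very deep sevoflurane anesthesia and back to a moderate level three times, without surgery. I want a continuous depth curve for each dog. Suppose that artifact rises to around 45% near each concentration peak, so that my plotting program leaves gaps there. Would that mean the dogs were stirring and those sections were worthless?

The gaps would fall just where I expect the EEG to be most suppressed. In beagles, SedLine can flag heavy suppression as artifact while muscle activity stays low, and cycling the dose still takes my dogs into that state. A reading of 45% would not establish movement. If I let the program blank those sections, I could cut the deepest part out of every cycle.

Here is how I will work through it.

First, I will turn off automatic blanking and save the raw waveform, suppression ratio, muscle activity and artifact percentage on one clock. I will also log concentration, blood pressure, movement and any handling of the needles.

Second, I will mark flat and continuous sections from the waveform itself. For the comparison, I will use only those with low muscle activity and untouched electrodes.

Third, I will compare artifact between those sections within each dog. If it goes up whenever the trace flattens and comes down whenever activity returns, blanking on artifact would remove deep periods. If it is high in both kinds of section, I need to look for a bad electrode or interference. If it is low in both, suppression is not being flagged in that dog.

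Fourth, I will judge depth along the whole curve from the waveform, suppression ratio and muscle activity together. Sections with hardly any artifact get the same attention, because they may still be heavily suppressed.

Even a pattern that repeats in all three cycles would not prove that depth alone produces the flags, since blood pressure may fall at each peak too. I can decide what to plot without knowing the mechanism.

Finally, I will leave gaps for confirmed electrode faults at any depth, and for movement with high muscle activity and unsuppressed EEG. Suppressed sections with quiet muscles and sound electrodes will stay on the curve.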